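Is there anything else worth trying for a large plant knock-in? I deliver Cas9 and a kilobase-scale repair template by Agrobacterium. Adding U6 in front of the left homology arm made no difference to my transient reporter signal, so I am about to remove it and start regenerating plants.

First try U6 outside the right arm, reading backward through the donor. A promoter that does nothing at one end can help severalfold at the other, even with a long insert. Compare left-forward, right-reverse and promoterless donors using identical nuclease and guides in at least three independent infiltrations. Divide each two-day signal by the promoterless value and regenerate with the best. The evidence on which end wins is thin, so test both before changing promoter type or settling for a bare donor, which may give you no lines.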